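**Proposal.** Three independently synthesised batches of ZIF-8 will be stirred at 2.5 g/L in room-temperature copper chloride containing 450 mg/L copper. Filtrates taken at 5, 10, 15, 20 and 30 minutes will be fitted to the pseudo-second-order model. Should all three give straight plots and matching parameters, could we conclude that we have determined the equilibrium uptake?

**Review.** The risk of one unrepresentative preparation is covered by the three syntheses. The weakness lies in extrapolating from the first minutes with an equation that can only rise. Where the capturing material is itself being altered, capture may be followed by release, of which the early points give no warning.

Here the fit would describe fresh ZIF-8, whereas equilibrium may involve another phase holding less copper. Matching parameters would establish repeatability, yet could all be too high.

Copper uptake by ZIF-8 can overshoot under such conditions, levelling off roughly a fifth to a quarter below the 30-minute figure, probably as loosely held metal escapes a collapsing framework. The literature is divided, so please check directly. Add 45, 60, 75, 90 and 120 minutes, and 6 and 24 hours, and plot concentration before fitting anything. If copper rebounds beyond replicate scatter, abandon the fitted parameters, label the peak as transient, and take equilibrium uptake from the late points that agree.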